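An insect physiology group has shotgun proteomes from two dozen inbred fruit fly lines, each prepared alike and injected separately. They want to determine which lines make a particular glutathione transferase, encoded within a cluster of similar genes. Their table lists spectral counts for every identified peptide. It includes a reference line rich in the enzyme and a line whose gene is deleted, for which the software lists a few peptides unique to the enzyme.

The deleted line has unique peptides from a protein it cannot make. These data therefore contain background, perhaps from carryover or misassigned relatives. Two peptides cannot prove presence, and absence cannot require zero.

To derive a better rule, write a peptide's expected count roughly as protein amount × peptide detectability + background. Digestion releases peptides from the whole protein, so when it is plentiful, almost every detectable peptide rises together. When it is missing, only scattered, weak background remains. The two states should thus differ in both coverage and abundance.

Shared peptides add signal from relatives, so retain only those matching this transferase alone and map them onto the mature protein. Some stretches are never detected, so count as scorable only residues covered by retained peptides in at least one line. This gives each line's coverage as 100 × residues covered by exclusive peptides / scorable residues.

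Detectability varies among peptides, so abundance comparisons must use the same ones. Select a non-overlapping set spanning the region, compare each across lines, and plot coverage against their mean count.

Background varies among laboratories, so place cutoffs in the gap on this plot, using the deleted line as a guide. Call consistently strong, nearly complete lines present and faint, patchy lines absent. Leave the rest unresolved, since strong partial signal could mean truncation, fusion or a divergent allele. Without a gap, report abundance.

Poor loading also lowers both measures. Repeat the calculation for an abundant transferase expected in all lines, and question any run in which both proteins fall.

Pooling positives and negatives with tandem mass tags would break the coverage argument, because negative channels can acquire signal for most peptides. That design requires intensity comparisons against known negatives in the same batch.

Finally, very low expression can resemble gene loss, and the rule has had little validation. Check representative calls by genomic sequencing, full-length transcripts or a specific antibody.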